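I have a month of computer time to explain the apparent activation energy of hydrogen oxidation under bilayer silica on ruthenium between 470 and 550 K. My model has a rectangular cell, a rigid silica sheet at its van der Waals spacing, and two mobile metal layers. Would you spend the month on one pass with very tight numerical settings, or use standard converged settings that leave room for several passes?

Before choosing, look at the part of the model that is weakly attached in reality but immobile in your calculation. If its working position is unknown, numerical precision only refines the answer for one assumed geometry. The error from that assumption never appears in a convergence test.

Your rigid silica can't rise over OH or water, so it probably repels them too strongly. Its sideways position is also worth about 0.7 eV in the OH + H barrier, apparently depending on whether a ring center lies above the transition state. You might explain the measured activation energy with an inflated barrier for a step that doesn't even control the rate.

Take the standard settings, drop the rigid sheet, and make two passes from the optimized structure. Allow the silica complete freedom in one, and only vertical motion in the other, keeping its original x and y. Follow hydrogen in and water out through both layers, taking the highest point on the hydrogen entry path as its transition state. Then run a separate kinetic model for each pass from 470 to 550 K. Compare both Arrhenius slopes with experiment, and report their spread.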